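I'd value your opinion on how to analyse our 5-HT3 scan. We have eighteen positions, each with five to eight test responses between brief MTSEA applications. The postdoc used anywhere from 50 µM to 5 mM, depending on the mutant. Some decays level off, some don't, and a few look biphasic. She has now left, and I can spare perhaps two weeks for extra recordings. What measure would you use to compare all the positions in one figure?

I'd use the apparent second-order modification rate constant, in M⁻¹ s⁻¹, plotted on a log axis against position. It accounts for the hundredfold concentration range, provided rate is proportional to concentration, whereas percentage inhibition mixes up how fast a site reacts with how much modification matters.

Normalise each cell to its baseline and plot the responses against cumulative exposure, meaning concentration multiplied by total seconds in MTSEA. Fit a single exponential with a free plateau, which gives the constant directly. Show individual cells with the mean and confidence interval of log k, and put the final percentage effect in an aligned panel underneath.

Decays that level off should be usable now. Those that curve without finishing may be too, if the confidence interval is reasonable. Nearly straight ones cannot separate rate from extent, so mark them as unresolved and don't force the plateau to zero. Label flat ones as having no detectable effect, since modification can be silent.

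Five to eight points won't support two exponentials. The likeliest explanation for a slow second phase is rundown or accumulating desensitisation, so check the baselines and any reagent-free controls. MTSEA also crosses membranes and can reach native cysteines, so look at the background construct at 5 mM. If two phases survive those checks, give an exposure-to-half-effect estimate of the rate with a distinct symbol.

Refit everything before recording, and check her notes for application times, whether agonist was present, and when solutions were made, because MTSEA hydrolyses within minutes. Spend the first week on unresolved and biphasic positions, aiming for three or four cells each, with fresh reagent, ten or so points and a final long application to establish the plateau. Use the second for controls and for repeating one fast and one slow mutant at two concentrations at least tenfold apart, including 5 mM for the slow one. If those constants agree with each other and with hers, you can reasonably pool the datasets.

Millimolar MTSEA can approach saturation at some sites, possibly because a slow conformational step limits the rate, so dividing by concentration underestimates k. If k rises on dilution, plot the time constant in seconds against inverse concentration with a free intercept, and take k as 1/slope. One site can't settle this for the others, so show each position's concentration and flag unchecked millimolar values as possible underestimates.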